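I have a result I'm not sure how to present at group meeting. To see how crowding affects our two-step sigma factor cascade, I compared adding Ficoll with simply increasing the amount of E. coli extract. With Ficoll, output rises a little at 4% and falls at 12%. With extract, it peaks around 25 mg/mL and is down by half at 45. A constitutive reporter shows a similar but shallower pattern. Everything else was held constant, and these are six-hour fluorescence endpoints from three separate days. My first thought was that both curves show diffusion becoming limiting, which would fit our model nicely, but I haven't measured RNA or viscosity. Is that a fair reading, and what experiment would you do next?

Diffusion is a fair hypothesis, but these data don't establish it. The NTP optimum tends to rise with extract concentration, possibly through faster consumption, so fixed NTPs could explain your drop at 45 mg/mL. More extract also adds nucleases and salts, so the curves could fall for different reasons. The constitutive reporter suggests a general expression effect, which two steps could amplify. I'd present it as "output peaks at intermediate Ficoll and extract levels, mechanism unresolved."

Next, I'd try 1, 2 and 3 times your usual NTPs at 15 and 45 mg/mL, retuning magnesium since NTPs bind it. Excess can inhibit dilute extract. Recovery at 45 would argue against diffusion.

Then run time courses of both constructs at low, peak and high levels, with extract buffer matched and ideally an RNA aptamer readout.

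- A normal initial rate with an earlier plateau suggests resource depletion.
- A slower initial rate fits diffusion, but also a shifted magnesium or NTP optimum.
- Normal RNA with less protein points to translation or maturation.

Spike purified reporter into each condition too, since dense extract can distort measured fluorescence.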